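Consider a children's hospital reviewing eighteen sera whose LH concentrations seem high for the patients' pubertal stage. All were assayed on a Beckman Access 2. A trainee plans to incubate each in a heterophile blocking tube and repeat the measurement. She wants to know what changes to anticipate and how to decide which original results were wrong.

Although blocking is meant to remove false signal, on this assay it can create some. She should anticipate little change in most sera and erratic increases, roughly twofold to fortyfold, in a sizable minority. Accepting the repeats as corrections could therefore make prepubertal children appear pubertal.

She should assay each serum before and after treatment on both Beckman and Roche Cobas, then compare individual treated/untreated ratios. An increase on Beckman alone suggests an artifact and is unreportable, whereas a decrease into agreement supports real interference. These pairs will also show the local frequency, which limited evidence leaves uncertain.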